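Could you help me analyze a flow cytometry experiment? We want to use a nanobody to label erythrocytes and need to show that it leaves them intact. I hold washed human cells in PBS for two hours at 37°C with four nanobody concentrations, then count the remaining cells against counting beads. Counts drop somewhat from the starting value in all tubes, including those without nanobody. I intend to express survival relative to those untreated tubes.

Washed erythrocytes often survive better with protein present than in bare PBS. Your untreated tubes may therefore lose cells that the nanobody tubes are spared, and that advantage could cancel out damage done by the nanobody. Counting cells leaves this problem in place because it arises during incubation.

1. Pair each nanobody concentration with bovine serum albumin (BSA) in identical buffer. Nanobodies are much smaller than BSA, so prepare both equal-molar and equal-mass controls.
2. Run these alongside nanobody, PBS and detergent tubes. Count at the start and end, using fixed gates and identical mixing.
3. Check that detergent leaves essentially no intact cells. Then calculate percent loss as 100 × (1 − N_nanobody / N_BSA), where N is the bead-normalized count.
4. Show the PBS counts separately. If they fall below the BSA counts, PBS cannot represent full survival.

Sticking and clumping also lower counts, so verify any loss by measuring released hemoglobin. Before blaming the nanobody for a small difference, look for dose dependence and try another inert protein. It may merely be less protective than albumin.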